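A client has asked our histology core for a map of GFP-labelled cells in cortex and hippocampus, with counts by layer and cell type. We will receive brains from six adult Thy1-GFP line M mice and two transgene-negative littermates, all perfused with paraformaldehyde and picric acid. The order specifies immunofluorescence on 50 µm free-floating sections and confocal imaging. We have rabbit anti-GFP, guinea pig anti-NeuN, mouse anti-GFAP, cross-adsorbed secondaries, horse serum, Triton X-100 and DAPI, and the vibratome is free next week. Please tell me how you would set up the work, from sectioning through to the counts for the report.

Line M should give me sparse, bright neurons, mainly layer 5 pyramidal cells with some in other layers, plus hippocampal pyramidal and dentate granule cells. I expect nearly all to be NeuN-positive and essentially none to be GFAP-positive. Labelling can vary considerably between mice, so a wide spread would not by itself suggest failed staining.

The fixative might dim native GFP or add background, but anti-GFP should recover the signal, and the negative littermates will show what background looks like. An anti-mouse secondary could pick up endogenous IgG, although perfusion removes most of it and residual vascular staining is unlikely to resemble a GFP-filled soma. The three primary hosts are distinct and the secondaries are cross-adsorbed, so I see little risk of cross-labelling. Penetration through 50 µm should be adequate with Triton and free-floating incubation.

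Counting is where I could more easily mislead the client. Thick dendrites can resemble small somata, and astrocyte processes wrapping a neuron can look colocalised in a projection. Scoring DAPI-containing somata through confocal stacks deals with both. GFAP misses many cortical astrocytes, but that hardly matters when I am classifying GFP cells that NeuN should identify. These markers will not distinguish neuronal subtypes, so pyramidal and granule labels will rest on shape and position.

I will proceed with the standard workflow next week, cutting serial 50 µm coronal sections and staining every sixth from a random start. After blocking in horse serum and Triton, I will incubate all eight brains' sections with the three primaries overnight at 4°C, followed by secondaries and DAPI. I will collect tiled stacks at fixed settings, draw layers from NeuN and DAPI, and count each nucleus once, excluding those touching the top surface. The client will receive atlas-aligned maps with counts and densities by region, layer and cell type for each mouse.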